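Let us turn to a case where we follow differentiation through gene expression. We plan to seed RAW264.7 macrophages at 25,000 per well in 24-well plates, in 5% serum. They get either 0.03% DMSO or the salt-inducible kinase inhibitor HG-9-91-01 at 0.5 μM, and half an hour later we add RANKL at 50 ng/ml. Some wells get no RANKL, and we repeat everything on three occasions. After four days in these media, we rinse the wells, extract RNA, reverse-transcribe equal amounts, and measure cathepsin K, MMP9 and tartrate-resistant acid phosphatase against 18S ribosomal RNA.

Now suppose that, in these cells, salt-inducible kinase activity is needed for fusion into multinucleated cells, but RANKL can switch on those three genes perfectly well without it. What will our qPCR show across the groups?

Your assay reports transcripts per amount of RNA, so a mononuclear cell expressing these genes can look just like one that has fused. The question is whether anything else separates the inhibitor wells from the DMSO wells.

Four days of inhibitor could be toxic or slow growth. However, rinsing removes most dead cells, and equal RNA input with 18S normalization cancels differences in cell number. To erase the induction, the survivors would have to be too sick to respond to RANKL, and nothing here suggests that at 0.5 μM. A change in ribosomal RNA per cell would not cancel, since 18S largely tracks total RNA. Still, even a twofold shift is about one cycle, against inductions of roughly tens to hundreds of times.

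Under your supposition, expect low expression without RANKL and strong induction of cathepsin K, MMP9 and tartrate-resistant acid phosphatase in both RANKL groups, to broadly similar levels with DMSO or inhibitor. The qPCR will therefore miss the fusion defect. To see it, stain parallel wells for TRAP and count nuclei per cell. The inhibitor wells should contain TRAP-positive but mostly mononuclear cells.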